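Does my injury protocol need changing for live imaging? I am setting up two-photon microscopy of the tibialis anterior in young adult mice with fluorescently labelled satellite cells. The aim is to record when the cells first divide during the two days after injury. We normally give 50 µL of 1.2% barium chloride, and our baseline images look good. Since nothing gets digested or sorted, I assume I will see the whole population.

You would risk reporting a late first division as normal timing when your injection had delayed it. Imaging avoids extraction losses, but barium chloride kills satellite cells inside the muscle. After 50 µL, most disappear within 18 hours, and those left are slower to divide. No microscope can undo that.

The main change is to use 10 µL at 1.2%. Give it by microsyringe along the muscle's long axis, with the mouse anaesthetised and pain relief provided. Even then, only about a third to a half of the cells are likely to remain.

Run a pilot at 18 and 48 hours. Estimate survival by dividing the injured count by the uninjured count in matched regions, and verify it with Pax7 staining. Inspect several levels too, because a small injection can miss patches, and filming one would make the cells appear dormant. Adjust the needle track if that happens.

Publish cell numbers beside division times. The length of the delay is not known in hours, so you cannot simply subtract it from recordings made after 50 µL.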